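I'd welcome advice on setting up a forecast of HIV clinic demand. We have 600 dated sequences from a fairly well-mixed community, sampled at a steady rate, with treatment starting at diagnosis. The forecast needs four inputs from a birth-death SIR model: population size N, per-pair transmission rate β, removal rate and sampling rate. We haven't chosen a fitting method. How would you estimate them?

Two of your inputs are entangled, because early growth depends on β multiplied by N. Very different pairs can therefore describe the past about equally well while predicting different futures.

The obvious tool is BEAST2, but v2.1.3 on default priors can return about five times the true N and a tenth of the true β. Why it leans that way is unknown. Your forecast would then contain far too many people still susceptible. Experience elsewhere is mixed, so use two methods and test them.

Take removal and sampling rates from BEAST2, which estimates them better. For N and β, add approximate Bayesian computation with a tree-shape kernel, which tends to land much closer. Build a bifurcating maximum-likelihood tree, then root and time-scale it from the tip dates. For each proposal, simulate about ten trees pruned to 600 tips. Ladderize all trees, divide branch lengths by their mean, and average the normalized kernel scores to get k.

With uniform priors and symmetric proposals, accept moves with probability min(1, exp[2(k_new − k_old)/τ]). Run about 10,000 steps, with τ = 0.01 + 0.01·exp(−0.0025t) at step t. Finally, measure both pipelines' errors on simulated alignments resembling yours before passing any estimate to the forecast.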